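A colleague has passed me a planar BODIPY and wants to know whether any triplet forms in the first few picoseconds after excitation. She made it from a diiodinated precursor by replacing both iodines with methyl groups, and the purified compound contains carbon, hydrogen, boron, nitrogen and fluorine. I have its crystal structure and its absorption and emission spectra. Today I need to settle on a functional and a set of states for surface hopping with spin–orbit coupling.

Is a benchmark of the low states enough here? It would fall short if iodine sat on the π system. Excitations from iodine's in-plane lone pair would then be the strong spin–orbit partners of the ππ* states, and B3LYP could place those charge-transfer states much too low while fitting the spectrum well. I would have to include them, and the C–I σ* states, in the comparison.

But both iodines were removed in the synthesis. This molecule has no iodine lone pairs, no C–I bonds and no other heavy atom, so the ordinary benchmark is the right one.

I will compute the lowest few singlets and triplets with ADC(2) and several functionals in one basis, pair them by orbital character, and choose on ordering and singlet–triplet gaps, with her spectra as a further check. The dynamics will carry the bright state and the states near or below it. I expect couplings of a few cm⁻¹ at most, so seeing essentially no triplet within a few picoseconds would be reasonable. I will set up those jobs now.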